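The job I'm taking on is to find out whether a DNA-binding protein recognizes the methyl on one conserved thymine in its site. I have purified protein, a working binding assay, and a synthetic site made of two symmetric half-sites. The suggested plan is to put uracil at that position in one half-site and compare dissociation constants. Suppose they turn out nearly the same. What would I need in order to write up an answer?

I'd need more than those two numbers. Purified phage 933W repressor tolerates uracil at one operator position with only slightly weaker binding, yet the substituted half-site becomes extremely hypersensitive to DNase I in the complex. C:G at that position costs more than fivefold in affinity, and methylating the cytosine wins it all back. Possibly the protein distorts the uracil DNA and recovers energy elsewhere, though the methyl might instead just offset a separate cost of C:G. Either way, uracil affinity alone misses something there, so I should check my own position.

First, I'll prepare four duplexes with T:A, U:A, C:G or 5-methyl-C:G at the position, leaving the second half-site alone.

Second, I'll measure their Kd values side by side under identical conditions. The comparison that matters most is cytosine against methylcytosine, because they differ only by the methyl. T:A against C:G changes several groups at once. If the methylated duplex binds clearly more tightly, I have sensitivity that uracil concealed. That supports recognition without proving a direct contact, since methyls also change stacking and DNA shape.

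Third, DNase I footprinting gives me a workable way to look at the complex. I'll label the thymine, uracil and methylcytosine duplexes at one end of one strand, then digest each without protein and with enough protein to saturate it.

Fourth, I'll read the free lanes to see whether the substitutions alter cutting by themselves. In the bound lanes, I'll check that the unchanged half-site is protected, so that I don't mistake heavy cutting for protein falling off. Differences between duplexes that emerge only with protein indicate an altered complex, and then I won't treat its Kd as a measure of the native methyl's contribution.

Unless these measurements take me further, my write-up will say that uracil has little net effect on affinity and will leave methyl recognition open.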